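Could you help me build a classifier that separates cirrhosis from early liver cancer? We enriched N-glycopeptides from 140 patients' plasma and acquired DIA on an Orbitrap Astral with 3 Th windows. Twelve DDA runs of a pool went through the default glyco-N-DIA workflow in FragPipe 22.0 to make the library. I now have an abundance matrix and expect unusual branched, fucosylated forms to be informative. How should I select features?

First establish whether those forms could reach your matrix. That workflow exports only glycans with UniMod identifiers, which can cost nearly half of your identifications. Extra DDA runs or a longer glycan list meet the same filter.

1. Reduce the accepted DDA identifications and the library to unique peptide-glycan pairs. Divide exported by identified pairs, overall and per composition. Look up vanished compositions in the builder's UniMod table.
2. Find candidates by searching the DIA files directly in Byonic, which derives precursor mass and charge from MS1. Allow two precursors per scan, 10 ppm precursor and 20 ppm fragment tolerances, and a 1% false discovery rate per run.
3. To quantify missing forms, try extending the table or using a builder that accepts arbitrary masses. Both repairs are untested, so recount and confirm that restored glycans appear in the matrix.
4. Inspect candidates' Y ions and monoisotopic peaks, because two fucoses and one sialic acid differ by only 1.02 Da.

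Then select features. If the repair fails, state that the classifier considered only a subset of the detected glycoforms.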